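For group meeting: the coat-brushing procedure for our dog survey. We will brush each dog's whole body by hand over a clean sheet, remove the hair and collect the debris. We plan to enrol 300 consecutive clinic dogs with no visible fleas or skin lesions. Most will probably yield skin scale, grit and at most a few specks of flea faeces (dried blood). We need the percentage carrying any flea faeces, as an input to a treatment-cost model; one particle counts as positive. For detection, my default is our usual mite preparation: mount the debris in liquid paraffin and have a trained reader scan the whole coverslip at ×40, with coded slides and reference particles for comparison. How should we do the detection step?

Since one particle makes a dog positive, the method has to find a single speck among everything you collect and identify it correctly. Coded slides and a trained reader deal with bias, and ×40 is ample for specks a few tenths of a millimetre across.

The amount of debris is more troublesome. A coverslip holds only a few tens of microlitres in a readable layer, and a whole coat could yield many times that. If you mount a tenth of the debris, you miss a lone speck nine times in ten. You could mount it all, but that might mean thousands of slides for 300 dogs.

Would the reader then recognise the speck? Mites have distinctive anatomy, and intact flea faeces can be coiled or comma-shaped, but brushed fragments may be just dark, irregular grains, much like grit. Reference particles help little when the shapes overlap. With 100 dark grains per dog, miscalling just one in a thousand would make about 10% of negative dogs positive, while a stricter reader would miss real fragments.

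What distinguishes flea faeces is that dried blood dissolves in water and spreads a red-brown stain. Liquid paraffin prevents that reaction, and oiling the debris would hinder testing it afterwards. Water also lets you screen a large area at once. Blood from a scab could react too, but excluding dogs with skin lesions limits that risk.

I would therefore replace the paraffin mount with a wet-paper test. Spread all the debris thinly on damp white filter paper, press gently, and read the coded sheets under a hand lens after a fixed few minutes. Count a dog as positive if any speck bleeds a red-brown halo. Use known flea faeces and local grit as references, so that muddy smears aren't scored as blood.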